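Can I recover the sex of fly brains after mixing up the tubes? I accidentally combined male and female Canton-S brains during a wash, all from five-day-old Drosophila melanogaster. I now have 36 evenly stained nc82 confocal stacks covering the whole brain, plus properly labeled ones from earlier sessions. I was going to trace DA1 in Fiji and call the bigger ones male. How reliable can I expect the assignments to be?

Inspect the protocerebrum first, because it separates the sexes better than DA1 and can give nearly 100% accuracy without registration. Males have a broader ring around the mushroom body peduncle, a thicker arch above the central complex, a bigger lateral junction between them, and a larger pars intercerebralis region at the dorsal midline. Learn these on some labeled stacks, comparing slices at matching depths, and keep DA1 as backup. That accuracy rests on one lab's experience, so test yourself blind on your remaining labeled stacks before scoring the mixture.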